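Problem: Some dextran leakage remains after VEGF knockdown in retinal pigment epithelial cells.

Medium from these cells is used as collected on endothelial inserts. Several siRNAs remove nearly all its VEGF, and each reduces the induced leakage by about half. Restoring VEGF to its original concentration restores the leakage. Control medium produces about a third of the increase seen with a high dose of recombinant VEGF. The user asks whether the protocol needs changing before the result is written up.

No change is needed. Leakage that persists after knockdown is hard to interpret when the starting medium drives permeability to its upper limit, because even a small remainder of ligand may then sustain much of the effect. That circumstance calls for a titration, followed by a comparison of equally diluted media. Your control medium reaches only a third of a response that these monolayers can demonstrably give, so they are well short of that limit. Weakening it would shrink the difference you are measuring.

Analyse the existing data in the ordinary way. Subtract dextran passage in unconditioned medium, express each knockdown relative to its matched control, and summarise across independent experiments with a measure of uncertainty. Agreement between siRNAs and successful add-back support a specific role for VEGF.

State that VEGF contributes to the permeability caused by undiluted medium from these cultures. The remaining leakage may reflect other secreted factors or traces of VEGF, and a neutralising antibody can help to distinguish them if that matters. These data do not establish what happens in an intact eye.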